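When histones are propionylated and digested with trypsin in a gel, the usual in-solution recipe for phenyl isocyanate (PIC), 3 µl of 1% for 60 minutes, leaves an appreciable fraction of peptides unlabeled. Signal splits between two forms, weakening the labeled peaks you quantify by mass spectrometry. Use 5% PIC for 90 minutes, which labels more extensively, though not necessarily completely.

The recipes differ in both concentration and time, so this is not a like-for-like comparison of either, and one change could supply most of the gain. The cause of the under-labeling is unknown. Gel carryover might consume PIC, but reagent quality, pH or peptide load could also be responsible.

Extract the peptides with 50% and then 100% acetonitrile. Leave out formic acid, because labeling needs unprotonated amines. Concentrate to below 3 µl, bring to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate to reach pH 8.5.

Work in a fume hood, because PIC is toxic by inhalation. Prepare fresh 5% (v/v) PIC by adding 5 µl to 95 µl of acetonitrile. Add 3 µl to the 10 µl of peptides and incubate for 90 minutes at 37 °C. Acidify with 8 µl of 1% trifluoroacetic acid and desalt.

Run a 50-minute gradient of 10–45% solvent B (80% acetonitrile, 0.1% formic acid), which separates the labeled H3 73–83 forms better than 0–35% does. Search with N-terminal PIC (+119.0371 Da) as a variable modification, since a fixed one hides unlabeled peptides.

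This advice holds for propionylated histone peptides from SDS-PAGE gels. The 1% recipe remains the established choice for in-solution histone digests. If you work with other proteins, first label an expendable digest and compare labeled and unlabeled peak areas for several abundant peptides. If much unlabeled signal remains, check pH and reagent freshness.

Input also limits coverage. In fixed or frozen mouse pancreas, expect to detect most of the common acetylated and methylated histone peptides from about 1,000 cells, but plan on roughly 100,000 for full coverage of the peptide carrying H3K27 and H3K36. Small samples are also stained, laser dissected and extracted differently, so handling could explain part of that gap.

For gel-extracted histone peptides, make fresh 5% PIC for 90 minutes at 37 °C your default.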